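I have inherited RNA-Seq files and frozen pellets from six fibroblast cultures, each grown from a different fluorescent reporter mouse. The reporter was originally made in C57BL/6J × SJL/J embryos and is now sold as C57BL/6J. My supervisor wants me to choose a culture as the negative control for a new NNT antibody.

The catalog suggests any culture would do, since C57BL/6J has an Nnt deletion. However, mixed founders can leave an intact allele behind, and Jackson's K18-hACE2 mice need the same caution. Every donor needs its own genotype.

I'll count reads sharing an exact 31-base stretch with retained exon 2 or with exon 9, first confirming that the deletion covers it. Clear exon 9 support disqualifies a culture. Plentiful exon 2 alone makes it a candidate, which I'll confirm by PCR for both alleles. Low counts decide nothing. Possibly none of the six will qualify.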